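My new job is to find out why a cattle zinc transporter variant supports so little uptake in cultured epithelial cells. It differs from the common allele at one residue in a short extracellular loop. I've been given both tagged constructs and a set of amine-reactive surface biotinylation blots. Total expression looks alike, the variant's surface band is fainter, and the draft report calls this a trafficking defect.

That loop change might merely hide a lysine, weakening labeling while delivery stays normal. I'll model both constructs for buried, membrane-adjacent or salt-bridged lysines and compare labeling of surface and ER-retained controls. Unless labeling is good and the exposed lysines are undisturbed, I need confocal images with a plasma membrane marker. My per-cell score will be marker intensity in pixels clearing both thresholds over all marker intensity clearing threshold. I'll accept the report's claim if the variant scores much lower and isolated plasma membranes agree. A small gap would settle nothing.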